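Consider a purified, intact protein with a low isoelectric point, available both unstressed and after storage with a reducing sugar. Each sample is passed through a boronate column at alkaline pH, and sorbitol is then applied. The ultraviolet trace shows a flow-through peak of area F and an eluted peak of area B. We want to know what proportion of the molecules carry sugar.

Bound area counts everything retained and released, glycated or not. With complete elution, B/(B + F) = cg + n(1 − g), where g is the glycated proportion, c its capture efficiency, and n the proportion of unglycated protein retained. Estimating g therefore requires small n and high c. Customary 250 mM ammonium acetate and magnesium can raise n, whereas 100 mM alone can keep c high. Hence, decrease salt to minimize unstressed binding while preserving repeatability, and elute with 400 mM sorbitol. Generality is unproven, so verify both fractions by intact mass.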